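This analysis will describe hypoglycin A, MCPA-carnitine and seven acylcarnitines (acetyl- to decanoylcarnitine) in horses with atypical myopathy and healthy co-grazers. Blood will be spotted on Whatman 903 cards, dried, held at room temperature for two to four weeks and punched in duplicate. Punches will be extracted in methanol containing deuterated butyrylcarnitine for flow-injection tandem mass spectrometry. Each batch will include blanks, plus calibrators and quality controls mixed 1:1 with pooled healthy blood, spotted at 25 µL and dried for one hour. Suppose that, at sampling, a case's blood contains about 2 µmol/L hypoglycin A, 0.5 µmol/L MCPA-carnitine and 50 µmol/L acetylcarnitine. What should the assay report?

Accurate results require case punches to behave like calibrator punches, and these differ in two ways.

First, case spots wait two to four weeks at room temperature, while calibrators are fresh. Acylcarnitines hydrolyse to free carnitine on paper, with acetylcarnitine particularly vulnerable. A rough expectation is a loss of several percent to a few tens of percent, depending on humidity. MCPA-carnitine is also an ester and may decline, whereas hypoglycin A should keep better.

Second, mixing calibrator solution 1:1 with blood halves its haematocrit. Thinner blood spreads further, leaving less volume per punch, so undiluted samples could read roughly 10–30% high. Internal standard added at extraction corrects neither effect, and the fresh, diluted controls will still pass.

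The assay therefore cannot be assumed to return 2, 0.5 and 50 µmol/L. Hypoglycin A will probably read somewhat high, roughly 2.2–2.6 µmol/L. Acetylcarnitine, and possibly MCPA-carnitine, will be depleted relative to it, falling below 50 and 0.5 µmol/L if hydrolysis outweighs the volume bias. Their net errors need testing with whole-blood controls aged alongside the samples. Cards should be frozen with desiccant once dry, and calibrators prepared by adding a small spike to whole blood.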